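Does setting something to zero make it zero? Software told to remove the natural variation from a speaker's vowels can still deliver much of it to the headphones, probably through errors in tracking and filtering the voice.

Mouse cells whose damage regulator, p53, is blocked by a viral protein can still activate its target genes under sustained DNA damage, probably because strong signalling overcomes the restraint. The mechanisms differ, but each nominal zero leaves enough to matter.

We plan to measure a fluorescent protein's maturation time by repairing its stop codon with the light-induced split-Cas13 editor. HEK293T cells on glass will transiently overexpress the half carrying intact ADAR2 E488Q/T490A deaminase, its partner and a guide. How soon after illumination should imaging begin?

Any schedule assumes that darkness, our zero setting, prevents production. But it leaves an abundant enzyme working, so mature protein can predate the pulse and make maturation seem too quick.

Overexpressed hyperactive deaminase restores stop-codon reporters without any guide, and the guide adds little. E488Q/T490A boosts this leak as well as induced editing. Before booking the microscope:

1. Measure unlit cells with reporter alone, then adding the deaminase half, the guide and the partner in turn.
2. If the deaminase half dominates, compare wild-type and hyperactive variants at matched expression before shortening guides.
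3. Choose the best light-to-dark ratio that gives enough signal.
4. Start imaging at illumination, with separate unlit wells for each time point, but because edited RNA builds up over hours, measure maturation itself from the further rise in fluorescence after blocking translation.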